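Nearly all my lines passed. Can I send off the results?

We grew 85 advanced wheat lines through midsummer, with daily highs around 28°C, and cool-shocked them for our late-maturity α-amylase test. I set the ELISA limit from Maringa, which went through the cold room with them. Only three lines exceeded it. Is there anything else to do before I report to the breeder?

High pass rates can arise when the negative control itself makes amylase. Maringa, like other tall standards with 7B (LMA-1) resistance, can do so after a summer shock. Heat alone suppresses LMA in semi-dwarfs, yet heat followed by chilling can intensify it and change which lines look worst.

Reset your limit from shocked Hartog and Janz (mean log optical density plus three standard deviations), rerunning if necessary. Each run, confirm that they stay near unshocked replicates while shocked susceptibles read high. Experience varies between labs, so also test Maringa both ways.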